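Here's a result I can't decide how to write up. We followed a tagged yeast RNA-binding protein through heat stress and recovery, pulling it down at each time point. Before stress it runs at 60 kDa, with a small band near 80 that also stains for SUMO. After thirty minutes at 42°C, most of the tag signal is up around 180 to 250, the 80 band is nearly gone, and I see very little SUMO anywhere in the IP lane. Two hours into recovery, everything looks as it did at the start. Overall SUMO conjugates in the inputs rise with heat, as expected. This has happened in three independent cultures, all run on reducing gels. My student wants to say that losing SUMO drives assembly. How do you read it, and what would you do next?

I'd write that heat reversibly induces a slow-migrating, SDS-resistant form, coinciding with less detectable SUMOylation. Even SUMO loss is unproven, because assemblies that survive SDS can hide SUMO from antibodies while the tag stays visible. Causation is premature: only a small fraction was SUMOylated, yet most of the protein shifts.

1. Identify the upper material and test for masking. Repeat the pulldown after TCA harvest and denaturing lysis with 20 mM NEM. Try 5 to 60 minutes at 95°C in reducing 2× SDS buffer (cooler and longer if it degrades). Blot for tag, ubiquitin and SUMO beside your usual preparation. SUMO returning near 80 supports masking. A negative counts only if monomer is released and the unstressed conjugate survives the same treatment. Separately, collapse with USP2 or Ulp1 implicates ubiquitin or SUMO, whereas collapse with 8 M urea alone favors assembly.

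2. Check the pellet for missing SUMOylated protein.

3. Test SUMO-site mutants and a noncleavable SUMO fusion. Your student's model predicts enhanced and reduced assembly, respectively.

4. Add cycloheximide during recovery to distinguish reversal from resynthesis.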